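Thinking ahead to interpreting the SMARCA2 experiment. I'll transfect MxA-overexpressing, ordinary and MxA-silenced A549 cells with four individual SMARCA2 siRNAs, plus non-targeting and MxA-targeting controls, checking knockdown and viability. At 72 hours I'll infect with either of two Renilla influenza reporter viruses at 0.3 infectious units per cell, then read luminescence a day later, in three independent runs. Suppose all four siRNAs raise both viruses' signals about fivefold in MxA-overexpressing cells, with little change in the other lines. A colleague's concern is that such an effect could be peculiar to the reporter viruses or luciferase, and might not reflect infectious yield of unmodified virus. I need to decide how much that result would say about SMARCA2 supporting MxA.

Let's follow a cell. Over 72 hours it loses SMARCA2, and knockdown should last through the next day. An incoming virus then meets MxA, which obstructs its nucleoprotein complexes early, before much luciferase is made. Our reading therefore covers the step MxA restricts.

Could SMARCA2 loss simply boost Renilla or favour a reporter construct? We would then expect increases in ordinary and MxA-silenced cells too, provided their signals aren't saturated. An artefact would have to be fivefold, shared by both viruses and confined to cells rich in MxA, which is unlikely. Unmodified virus passes through the same early steps, although its yield needn't change by the same factor.

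Could the cell instead lose MxA while waiting for infection? SMARCA2 remodels chromatin, so it might affect expression. An MxA blot at 72 hours would tell us whether the support involves abundance or activity.

We would have good evidence that SMARCA2 is needed for full MxA-mediated restriction in these cells, with four concordant siRNAs making off-target effects unlikely. Titrating unmodified virus would extend the claim to infectious yield, but this conclusion doesn't depend on it. The support could still be indirect, through genes SMARCA2 regulates.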